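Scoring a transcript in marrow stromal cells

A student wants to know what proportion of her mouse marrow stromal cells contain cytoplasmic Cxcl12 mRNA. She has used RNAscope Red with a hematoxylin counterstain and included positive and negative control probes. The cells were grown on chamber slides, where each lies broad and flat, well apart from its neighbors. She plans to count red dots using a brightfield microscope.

Red dots form where an enzyme deposits chromogen at probes bound to the transcript. In intact marrow, crowded dark nuclei can hide these dots, and the product's fluorescence should be checked through a TRITC/Cy3 filter before cells are called negative. These cells, however, are spread out and separate, so their cytoplasm is in clear view. Brightfield counting is appropriate. The student should confirm that the positive control worked, set a dots-per-cell cutoff from the negative control, and divide the number of cells that pass by the number examined.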